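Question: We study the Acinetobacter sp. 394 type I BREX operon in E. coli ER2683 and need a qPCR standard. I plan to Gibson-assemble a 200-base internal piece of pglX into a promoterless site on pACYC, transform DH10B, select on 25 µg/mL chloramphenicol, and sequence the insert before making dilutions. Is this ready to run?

Best answer: You are multiplying defence DNA in a different host, so ask whether carrying it costs the cells anything. Where it does, growth enriches inactive versions. T cells expressing an HIV reporter, for example, are probably outgrown while silent copies persist. The complete, expressed BREX operon emerges from DH10B with inactivating mutations, probably for a similar reason, and so belongs directly in ER2683.

Such selection needs an activity to select against. Your insert is a short, promoterless piece of one gene and cannot make a defence system, so breaking it gains a cell nothing. Go ahead with DH10B. Select as planned, confirm the insert, quantify the plasmid and prepare your dilution series.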